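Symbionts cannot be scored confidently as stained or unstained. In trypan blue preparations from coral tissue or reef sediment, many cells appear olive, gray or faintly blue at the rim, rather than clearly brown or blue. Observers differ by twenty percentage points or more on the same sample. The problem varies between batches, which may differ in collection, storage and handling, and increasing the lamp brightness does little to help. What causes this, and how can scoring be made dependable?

The likeliest cause is weak blue staining superimposed on golden-brown pigment, which looks olive or gray however bright the lamp. Batch differences probably reflect handling, since freezing, delays and prolonged storage can alter membrane permeability and pigment. Blue rims alone suggest dye bound to the wall or adhering mucus. Trypan blue can also precipitate in seawater, weakening the stain.

To separate these, split a fresh isolate and heat-kill half at 60°C for 15 minutes. Stain both, with and without your usual fixation and storage. Olive cells in the killed control implicate pigment masking or weak dye, while staining that appears in live cells only after storage implicates handling. Rims that disappear with washing indicate mucus.

For routine work, use fresh cells washed twice in filtered seawater. Stain for five minutes in freshly filtered dye at 0.2% final concentration, then rinse and score promptly. Count only interior staining as positive, report ambiguous cells separately, and have observers score coded photographs against control images until they agree within about five points.

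Batches in 10% formalin may still be scorable, since symbionts fixed alive can keep excluding trypan blue (0.16% final, five minutes) while already dead cells turn blue. This isn't established for long storage or other fixatives, so check that your fixed controls separate after similar storage.

If fresh controls still overlap, switch to SYTOX Green on unfixed cells, around 1 µM for 15 minutes in the dark, because its fluorescence separates well from red chlorophyll. Validate it on known live and killed mixtures. Report only counts and morphology for frozen batches, or fixed ones whose controls fail.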